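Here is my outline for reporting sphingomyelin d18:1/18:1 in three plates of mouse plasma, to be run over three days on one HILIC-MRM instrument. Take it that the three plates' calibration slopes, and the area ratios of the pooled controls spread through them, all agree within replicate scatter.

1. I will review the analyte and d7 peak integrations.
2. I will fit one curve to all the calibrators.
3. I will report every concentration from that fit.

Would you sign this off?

Yes. A pooled fit misleads when calibration slopes and sample responses drift across plates or days, which can happen with sphingolipids in HILIC even against their own deuterated standards. In that case you would read each sample from its nearest curve.

Your premise is that both the slopes and the control ratios agree within replicate scatter, on these very plates and this instrument. That leaves no trend for local calibration to remove. Fit the pooled curve and report the concentrations as outlined.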